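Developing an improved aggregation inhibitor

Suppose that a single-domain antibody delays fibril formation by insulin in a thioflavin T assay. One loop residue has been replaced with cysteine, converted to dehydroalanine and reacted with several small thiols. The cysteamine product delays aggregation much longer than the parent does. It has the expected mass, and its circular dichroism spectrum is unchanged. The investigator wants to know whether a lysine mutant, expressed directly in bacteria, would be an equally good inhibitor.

The working assumption should be that the lysine mutant will lose the improvement. Binding loops can be intolerant of substitution, so it may even fall below the parent.

Matching side chains overlooks the backbone. Dehydroalanine has a planar alpha carbon, and adding a thiol produces both D and L residues, whereas the ribosome supplies only L. The D form might be the better inhibitor, or the reactions might subtly reshape the loop. Both explanations are unproven, and both are compatible with a correct mass and an unchanged spectrum. Too little is known to say how often transfer fails, so it must be tested directly.

The essential experiment is a single dilution series of four proteins: parent, adduct, lysine mutant, and lysine mutant carried through both reactions. The fourth reveals any benefit of the treatment itself. As supporting controls, move the adduct to adjacent positions to see whether nearby positive charge suffices, and verify that the treated parent is unchanged in mass, showing that its disulfides have not reacted.

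Next, compare mechanisms. Fit unseeded curves for k₊kₙ and k₊k₂, where k₊ describes elongation, kₙ primary nucleation and k₂ secondary nucleation. Reactions containing about 30% preformed seeds isolate elongation. Adopt the mutant only if both its dose response and its mechanism match the adduct's.

Meanwhile, continue making the inhibitor chemically. Incubate reduced, desalted precursor at 75–100 μM with 500 equivalents of 2,5-dibromohexanediamide (pH 8, 37°C, five hours), followed by 500–1,000 equivalents of thiol for roughly an hour. Follow conversion by LC-MS, and test the activity of scaled batches, since epimers weigh the same. Seek further gains among close relatives of cysteamine, such as its dimethylated analogue, while monitoring melting temperature.

An optional, unvalidated probe of the cause is to alkylate the precursor with 2-bromoethylamine, which gives the same side chain in the L configuration alone.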